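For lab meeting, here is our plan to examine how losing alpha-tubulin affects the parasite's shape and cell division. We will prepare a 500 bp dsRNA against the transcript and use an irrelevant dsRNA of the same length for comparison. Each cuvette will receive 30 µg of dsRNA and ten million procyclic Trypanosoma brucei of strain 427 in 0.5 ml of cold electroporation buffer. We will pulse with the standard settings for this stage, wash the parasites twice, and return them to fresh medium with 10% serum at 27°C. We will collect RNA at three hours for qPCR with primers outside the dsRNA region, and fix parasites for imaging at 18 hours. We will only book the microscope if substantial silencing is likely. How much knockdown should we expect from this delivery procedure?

Can these parasites respond to dsRNA delivered directly? Yes, procyclic T. brucei 427 has working RNAi machinery, including Dicer and Argonaute. Long dsRNA is a suitable trigger, and no engineered polymerase or repressor is needed.

Will enough get in? I might worry about the poor efficiency of stable DNA transfection, but that requires nuclear entry and integration, whereas this RNA only needs to reach the cytoplasm. The dose is 30 µg/0.5 ml = 60 µg/ml, which is generous. Washing and serum nucleases should matter little once it is inside.

Could the many tubulin genes defeat it? I doubt it, because the tandem copies are nearly identical and one dsRNA targets them all. The transcript is abundant, but the silencing machinery acts catalytically.

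Might I miss a real effect at these times? Message degradation should be well advanced by three hours. Existing microtubules are stable, but growing cells need new tubulin, and 18 hours spans more than one normal cycle. Even if the message is recovering by then, failed division should remain visible. Could leftover dsRNA disguise the knockdown in qPCR? Primers outside its sequence prevent it from being amplified.

Would anything else give the same result? Electroporation injury can round cells and disturb RNA levels, but the irrelevant dsRNA control receives the same pulse and a comparable RNA load. Injury alone would also not readily explain cells that keep accumulating nuclei.

So what do I expect? My estimate is roughly 70 to 90% less alpha-tubulin mRNA at three hours, with a smaller fall in total protein. By 18 hours, many cells, probably most, should be rounded, with multiple nuclei and kinetoplasts and blocked cytokinesis. I am about 90% confident of substantial silencing, though less sure of the exact percentage. Run the plan as written and book the microscope.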